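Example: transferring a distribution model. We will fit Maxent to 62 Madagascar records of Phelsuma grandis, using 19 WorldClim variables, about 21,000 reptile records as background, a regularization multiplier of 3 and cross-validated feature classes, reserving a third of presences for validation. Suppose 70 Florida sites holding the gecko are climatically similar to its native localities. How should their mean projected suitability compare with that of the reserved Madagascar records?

Maxent sees only the climate values at a site, so I expect the same fitted function to give similar scores to similar climates, whichever country they lie in. The reptile background helps offset collecting bias and sets a common scale for both sets of predictions.

My first concern is extrapolation. Florida could match Madagascar in annual means yet have colder winters or different seasonality, and one influential variable outside its training range could shift the scores sharply. But that would require a real climatic mismatch, and these 70 sites are stipulated to resemble native localities. A map of environmental novelty would confirm that this holds for the influential predictors.

I also wonder about fitting 19 correlated variables to about 41 training presences. A narrowly overfitted response could favour reserved records lying near training sites and penalize small differences in Florida. However, a regularization multiplier of 3 and cross-validated features should produce fairly smooth responses, so I expect at most a modest native advantage.

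The Florida mean should therefore be about the same as that of the roughly 21 reserved Madagascar records, perhaps slightly lower, with both above typical background values. On a common cloglog scale, a gap of roughly 0.1 would be unremarkable with so few validation records.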